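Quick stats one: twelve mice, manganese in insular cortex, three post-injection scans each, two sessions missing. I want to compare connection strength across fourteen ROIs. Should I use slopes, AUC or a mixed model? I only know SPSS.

Use a mixed model, which keeps the mice with missing sessions. Slopes assume a linear rise, and AUC needs complete data.

1. Arrange one row per mouse, scan and ROI, with normalized enhancement as the outcome.
2. Under Analyze, Mixed Models, Linear, set mouse as Subjects, and ROI and time as Repeated, with diagonal covariance.
3. Enter ROI, time and their interaction as fixed factors, with injection site intensity as a covariate.
4. Add a random intercept and random time effect for mouse, using variance components and REML. Drop the latter if convergence fails.
5. Request ROI marginal means with Sidak correction, comparing within each time if the interaction matters.

Interpret differences as relative manganese accumulation, since timing also affects enhancement. After a small injection, even distant targets may fade by 24 hours as the source empties while others keep gaining, so plot each time course before ranking ROIs.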